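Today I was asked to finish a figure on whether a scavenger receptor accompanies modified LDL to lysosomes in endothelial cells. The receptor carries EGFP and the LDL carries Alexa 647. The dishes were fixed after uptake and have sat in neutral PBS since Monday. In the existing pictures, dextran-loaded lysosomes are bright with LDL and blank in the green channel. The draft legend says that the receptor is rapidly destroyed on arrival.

The obvious first move is to repeat the uptake with protease inhibitors. But protected GFP could still be dark, leaving me no wiser. At pH 5, the estimate 1/(1 + 10^(6 − pH)) puts only about 9% of EGFP in its fluorescent state, and I cannot assume that fixation and days in PBS have removed the problem.

So I will permeabilize first. Half the dishes get 20 minutes at room temperature in neutral PBS with 0.25 mg/mL saponin, and half stay as they are. I need to confirm that the dextran is fixable and that we have no-LDL and untransfected dishes. Then I will match the imaging settings and compare background-corrected GFP inside dextran outlines. LAMP-1 staining can support the location, but it includes late endosomes, so it cannot replace those outlines.

If GFP emerges, the blank lysosomes held masked tag and the legend must change. I still would not have proved that acid was responsible, and the precedent is only qualitative. If none emerges, inhibitors and anti-receptor staining come next. Any claim of destruction also needs a 24-hour time course of total receptor.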